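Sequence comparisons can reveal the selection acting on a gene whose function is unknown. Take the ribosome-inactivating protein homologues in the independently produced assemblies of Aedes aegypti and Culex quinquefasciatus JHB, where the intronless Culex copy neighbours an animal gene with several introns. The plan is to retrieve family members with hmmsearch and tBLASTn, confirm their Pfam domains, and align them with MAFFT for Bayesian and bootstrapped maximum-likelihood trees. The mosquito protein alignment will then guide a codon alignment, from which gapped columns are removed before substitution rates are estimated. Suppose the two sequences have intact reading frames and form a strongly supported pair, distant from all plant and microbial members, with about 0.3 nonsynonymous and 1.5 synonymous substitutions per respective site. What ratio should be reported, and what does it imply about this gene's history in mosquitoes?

Let's start with whether we are comparing real mosquito genes, since an unexpected homologue could be contaminating DNA. We would need two independent projects to have acquired related contaminants, both unlike known plant and microbial members, with one also misassembled beside an animal gene. The sequences are far too divergent to be one shared laboratory contaminant, and lacking introns is unremarkable for a horizontally acquired gene. Contamination is therefore a poor explanation.

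Next we look at the denominator. At 1.5 substitutions per synonymous site, many sites have changed repeatedly, so the estimate depends on the codon model. But we would need the true value to be near 0.3 to reach neutrality. Even a rough range of 1 to 3 gives ratios of 0.3 to 0.1, and undercorrected saturation would mean that the constraint is stronger than we estimated.

So we report dN/dS = 0.3/1.5, or about 0.2, for the retained codons. Amino acid changes have accumulated at roughly a fifth of the synonymous rate, which, together with the intact frames, indicates purifying selection on a functional protein. The pairing is most simply explained by a gene already present in the common ancestor of Aedes and Culex and maintained in both lineages. An earlier horizontal acquisition is plausible, but the ratio does not establish that or identify a donor. Nor does this gene-wide average reveal the protein's function or exclude positive selection at a few sites.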